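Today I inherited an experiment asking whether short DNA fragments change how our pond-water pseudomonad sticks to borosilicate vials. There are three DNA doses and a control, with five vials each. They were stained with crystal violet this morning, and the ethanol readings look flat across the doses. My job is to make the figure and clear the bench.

I had better not wash those vials yet. A flat line means equal staining only if ethanol removed the same proportion at every dose, and DNA could make the film grip dye harder. Even perfect replicates would miss that. I will drain all twenty, replace the ethanol with an equal volume of 10% acetic acid, wait an hour and read at 570 nm against an acid blank. The figure will show both fractions. The answer may stay the same, but I cannot know until I measure what was left.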